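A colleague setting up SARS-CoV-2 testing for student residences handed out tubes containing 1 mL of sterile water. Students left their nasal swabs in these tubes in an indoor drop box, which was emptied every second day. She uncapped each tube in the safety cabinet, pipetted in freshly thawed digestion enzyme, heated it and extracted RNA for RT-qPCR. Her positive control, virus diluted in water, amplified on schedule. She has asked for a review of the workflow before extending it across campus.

The most useful change is to add the enzyme when the kits are assembled. At present, RNA sits with nasal RNases for up to two days, and every tube is opened before it has been heated. Her control offers little reassurance because it contains no nasal fluid.

Keeping the enzyme frozen until use seems careful, but dilute proteinase K stays active in plain water for a couple of weeks on the shelf. She should distribute 1 mL portions at 0.4 mg/mL in nuclease-free water and replace unused tubes fortnightly. Swabs placed in this solution should tolerate three days at room temperature. Returned tubes can go, still shut, through 30 minutes at 37°C and 30 minutes at 75°C before extraction. They count as infectious until she has validated that treatment on her equipment.

She should not promise more positives, as the sensitivity benefit has not been measured and the stability evidence is limited. Before expanding, she should hold weakly spiked nasal fluid in fresh and aged tubes for zero, one and three days at the warmest drop box temperature, look for rising Cq against a stabilizer reference, and confirm performance with paired patient swabs.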